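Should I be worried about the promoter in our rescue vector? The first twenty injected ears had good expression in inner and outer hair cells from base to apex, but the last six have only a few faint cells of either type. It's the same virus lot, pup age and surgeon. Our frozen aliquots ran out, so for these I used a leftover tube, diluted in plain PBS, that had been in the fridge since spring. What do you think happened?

The leftover tube has most likely lost effective titre. I wouldn't worry about the promoter, which worked in twenty ears from the same lot. Assuming this is AAV, concentrated stock tolerates the fridge fairly well, but when diluted in PBS without surfactant it sticks to plastic, and months of storage can add aggregation and loss of infectivity. Check the dilution too, because if it was greater than for your earlier injections, the dose was lower from the outset.

The quickest test is qPCR or ddPCR on DNase-treated virus from that tube, ideally beside any retained sample from the core or vendor. A large drop below the expected titre settles it. A normal result doesn't prove that the particles are infectious, so in that case compare it with good virus on neonatal cochlear explants at equal genome doses.

The less likely causes are a staining or imaging change and a delivery fault, such as a partly blocked pipette. Restaining a spare piece from an earlier good ear alongside the new ones tests the first. If fresh virus also fails, add a little Fast Green to see whether the injection goes in and stays in, and check the volume your injector delivers.

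For the next round, retire the tube and ask whether the producer has more of the lot. Otherwise, order a new prep and validate it in three or four ears at the original dose, usually about 1 µL at 10^12 to 10^13 genomes/mL. Injecting extra volume of the old material risks damaging the cochlea. Store concentrated, single-use aliquots of 5 to 10 µL at -80°C in low-binding tubes, in buffer containing 0.001% Pluronic F-68. Dilute in that buffer on the day, and use thawed stock within about a week.

Report these six ears separately as a suspected underdose, since poor hearing in them wouldn't show that the rescue failed. If any injected animals are still alive, keep them out of the main cohort too.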